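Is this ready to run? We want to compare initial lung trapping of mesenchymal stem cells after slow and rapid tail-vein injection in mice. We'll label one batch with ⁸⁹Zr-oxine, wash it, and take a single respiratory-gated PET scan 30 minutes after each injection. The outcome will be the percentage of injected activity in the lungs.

Best answer.

People will mention breathing blur, but your gating handles that. The subtler issue is that you count cells through a label that can outlive them, and such labels eventually show up in places the cells never reached. Over days, dying cells shed enough zirconium to inflate blood and bone readings. Those experiments call for deferoxamine from before injection until the last scan.

That buildup takes time, though, and you finish at half an hour. Chelation makes little difference during the first four hours, and lung curves should match with or without it.

So yes, run it as written. Measure each syringe before and after injection, outline the lungs consistently, and compare decay-corrected percentages between the groups.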